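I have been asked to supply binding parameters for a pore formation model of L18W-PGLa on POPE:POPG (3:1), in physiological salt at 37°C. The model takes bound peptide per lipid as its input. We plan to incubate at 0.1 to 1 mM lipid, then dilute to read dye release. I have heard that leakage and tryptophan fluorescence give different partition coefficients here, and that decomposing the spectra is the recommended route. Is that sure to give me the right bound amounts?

No, although it is where I should start. The discrepancy itself is real: leakage coefficients run up to about eight times the spectral ones in this system. Perhaps leakage folds insertion, translocation and defect formation into its coefficient, in which case our model would count those steps twice. But the spectra might miss bound peptide whose tryptophan still faces water, and unequal concentration ranges could play a part too.

What I need most, then, is a measurement that depends on neither signal. I'll pick two or three peptide and lipid combinations, remove the vesicles by ultrafiltration, and quantify the free peptide. A tube without lipid will tell me my recovery. Both indirect estimates must come from those same concentrations, with the same buffer, temperature and incubation time.

For leakage, I'll fit the dose P giving a fixed release against lipid L with P = x(L + W/K), taking water as W = 55.3 M. That gives an apparent bound ratio x and coefficient K.

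For spectra, I'll leave dye-free samples for an hour, stir, excite at 280 nm and subtract vesicle blanks. A known concentration in buffer gets one log-normal band, around 355 nm. Each sample gets that band, with only its amplitude adjustable, plus a fully adjustable bound band around 330 nm. Multiplying the reference concentration by the free-band amplitude ratio, sample over reference, gives free peptide F. Then x = (P − F)/L and K = xW/F.

Could I hand over just one K? It moves non-monotonically with both concentrations, twofold or more with lipid, so I need the whole grid as incubated, before dilution. Nor can I assume everything binds, when the spectra can put about half the peptide in solution even at 1 mM.

I'll run the filtration check first, then give the modellers a table of apparent spectral values, with filtration taking precedence wherever the two part company.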